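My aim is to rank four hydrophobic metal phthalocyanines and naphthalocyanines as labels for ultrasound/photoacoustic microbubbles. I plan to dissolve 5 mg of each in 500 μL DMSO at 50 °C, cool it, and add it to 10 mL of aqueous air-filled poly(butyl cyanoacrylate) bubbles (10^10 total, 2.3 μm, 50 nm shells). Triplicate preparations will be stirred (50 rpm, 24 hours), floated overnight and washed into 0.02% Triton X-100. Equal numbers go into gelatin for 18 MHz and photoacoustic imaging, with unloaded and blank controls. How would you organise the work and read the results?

Following the dye, I see it enter roughly 5% DMSO, where some will partition into shells and much will precipitate. Could those particles masquerade as label? They sink or stay suspended while bubbles rise, so flotation and washing should remove most. I would wash until the liquid underneath has negligible absorbance and take a bubble-free dye sample through the same steps.

Could loading change the bubbles themselves? Dilute DMSO and gentle stirring are mild for solid cyanoacrylate shells, so I doubt diameter or thickness would shift enough to reorder the dyes. Burst bubbles get left behind, and recounting corrects for that loss.

I would run the plan, splitting each starting batch among the four dyes and a DMSO-only control. After washing, I would count and size the bubbles, then dissolve an aliquot to measure dye per bubble against each dye's own standards. I would embed equal numbers in barely warm gelatin at matched depths, then record low-power ultrasound and photoacoustic spectra corrected for laser energy. The best label gives the strongest stable, background-subtracted signal per bubble at its best accessible wavelength while retaining ultrasound contrast. I expect broadly similar echoes and larger photoacoustic differences, with dye content showing how much reflects loading.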